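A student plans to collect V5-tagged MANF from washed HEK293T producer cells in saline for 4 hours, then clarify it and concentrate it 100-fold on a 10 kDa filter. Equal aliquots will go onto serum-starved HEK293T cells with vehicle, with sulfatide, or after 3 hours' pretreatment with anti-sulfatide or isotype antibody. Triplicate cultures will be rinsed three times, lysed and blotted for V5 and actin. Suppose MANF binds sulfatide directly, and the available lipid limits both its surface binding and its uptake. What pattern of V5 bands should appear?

Following the MANF from the producers, some will stay inside them and some will stick to plastic or the filter. At roughly 20 kDa, though, most of the secreted protein should be retained by a 10 kDa membrane, and losses before aliquoting affect every condition equally.

Other proteins and vesicles will be concentrated with it, and these could alter endocytosis. However, every culture receives the same mixture. To create the pattern, a contaminant would have to respond to both sulfatide and its antibody, and outweigh the direct binding we are assuming. That seems unlikely.

Added sulfatide could also hold MANF in suspended aggregates, keeping it away from cells. That would require a large excess of lipid remaining outside membranes. Sulfatide can insert into the cell surface, and with lipid limiting, a moderate dose should favour binding.

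Finally, three rinses remove free MANF but can leave surface-bound protein, while some internalized MANF will be degraded. The band therefore measures intact cell-associated MANF. Since binding and uptake move together here, that doesn't change the ranking, although a claim about uptake alone would need surface stripping or imaging.

Your student should see a V5 band at roughly 20 kDa that is modest with vehicle, stronger with sulfatide, and weaker after anti-sulfatide pretreatment. The isotype lane should resemble vehicle, and actin should be even throughout. The antibody will probably reduce the band without abolishing it, because blocking is rarely complete and some MANF enters with bulk fluid.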